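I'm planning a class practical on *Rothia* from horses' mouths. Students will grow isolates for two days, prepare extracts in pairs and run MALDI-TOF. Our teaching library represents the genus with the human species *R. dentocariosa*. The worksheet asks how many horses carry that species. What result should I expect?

You are moving an identifier into a host where it may meet unfamiliar groups with the same traits, and these tend to be counted as the target. A fly tool meant for GABA-releasing neurons, for instance, also marks larval insulin-producing cells, whose effects can then be misassigned. Equine relatives could likewise match your human reference, so expect a possible overcount, though I can't predict its size.

In *Streptobacillus*, a sister species sharing about 89% genome identity can reach 2.0 and pass both diagnostic PCRs although distant relatives score low, which establishes only the genus. Other labs report mixed outcomes, and *Rothia* may differ, so check beforehand. Compare several high scorers with type strains by near-complete 16S and housekeeping gene sequencing, and have students write "*Rothia* sp." for every unconfirmed match.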